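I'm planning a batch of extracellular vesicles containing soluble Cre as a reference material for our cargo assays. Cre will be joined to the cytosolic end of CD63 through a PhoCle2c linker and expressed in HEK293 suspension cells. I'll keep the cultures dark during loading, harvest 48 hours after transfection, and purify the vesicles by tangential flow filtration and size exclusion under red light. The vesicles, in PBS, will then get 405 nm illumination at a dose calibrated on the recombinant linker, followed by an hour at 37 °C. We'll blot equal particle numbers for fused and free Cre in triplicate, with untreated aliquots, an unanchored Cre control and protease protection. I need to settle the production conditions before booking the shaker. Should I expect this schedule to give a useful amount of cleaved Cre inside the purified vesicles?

PhoCle2c cleaves only after it has folded and formed its chromophore, so your yield depends on how much mature linker the vesicles contain. Your recombinant standard was probably expressed in cool bacterial cultures, purified from the soluble fraction and left to mature during handling. The vesicle linker has to fold at 37 °C between CD63 and Cre, and it can be packaged whether or not it works. I would therefore expect a lower cleavage ceiling than your calibration suggests, and extra light would not rescue the inactive fraction.

That does not make 48 hours too short. This linker family is designed to work in mammalian cells, a shaken culture supplies the oxygen needed for maturation, and much of the protein will have spent hours in cells and medium before harvest. Maturation needs no cellular machinery, so it can also continue after secretion. A later harvest would bring more material from dying cells, while cooling could reduce vesicle output for an uncertain gain.

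Light delivery worries me less. A vesicle membrane absorbs almost nothing at 405 nm, and purification into PBS removes the absorbing components of the medium, so the dose should transfer at a similar liquid depth unless the suspension is cloudy. An hour at 37 °C should allow most cleaved molecules to separate, although a denaturing blot will show backbone cleavage whether or not they have done so.

Your controls cover the main ways of being misled. Untreated aliquots will reveal free Cre produced by proteolysis or sample preparation, unanchored Cre shows passive loading, and protease protection tests whether the product is enclosed. Comparing free with total Cre in each lane also makes errors in particle counting less important.

So yes, I would book the shaker and keep your schedule. I am moderately confident that you will get a useful amount of cleaved Cre inside the vesicles, with a substantial fused fraction remaining. Before illuminating the whole batch, expose small aliquots to a few doses around the calibrated one, and use the lowest at which protected free Cre levels off.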